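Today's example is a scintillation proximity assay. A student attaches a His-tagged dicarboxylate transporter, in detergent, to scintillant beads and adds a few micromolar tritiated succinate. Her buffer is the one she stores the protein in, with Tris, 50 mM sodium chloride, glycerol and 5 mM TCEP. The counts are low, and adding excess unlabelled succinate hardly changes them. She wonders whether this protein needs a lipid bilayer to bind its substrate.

The beads emit light when labelled substrate is held close to them, and we define specific binding as the signal that unlabelled substrate removes. If something already blocks the site, there is nothing to remove, and good protein resembles denatured protein.

So read her recipe as the binding site would. It appears to recognise two suitably spaced carboxylates. TCEP offers three on flexible arms, at roughly a thousand times the succinate concentration. You may object that it is too big, but spare bulk can point into solvent. Moving to nanodiscs would leave that problem in the tube.

She should exchange the protein into reductant-free buffer and add TCEP back in steps up to 5 mM, with protein-free beads at each step. She must hold sodium, potassium and final pH constant, remembering that TCEP hydrochloride is acidic. A parallel sample with 5 mM β-mercaptoethanol tests whether reduction itself matters. For routine work, she can use that thiol or at most 0.5 mM TCEP. We know this behaviour from only one transporter, so her own titration sets her limit.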